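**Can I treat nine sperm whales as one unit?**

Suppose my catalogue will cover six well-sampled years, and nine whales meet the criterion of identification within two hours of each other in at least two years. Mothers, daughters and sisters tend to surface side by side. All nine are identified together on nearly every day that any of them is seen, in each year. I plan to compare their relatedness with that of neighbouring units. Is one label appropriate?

**Best answer:** Yes, give them one label.

That criterion causes trouble when it links whales that are often seen apart. It never counts their days apart and never cancels a link, so it can combine two units that are still gradually merging, or two matrilines that are frequently sighted separately. Both patterns are known from one Eastern Caribbean population. In such cases you would preserve the earlier labels, follow association year by year, and repeat between-unit kinship tests without any merging pair.

Your nine, however, are identified together on nearly every sighting day, and that holds in every year. There is no early period of separate sightings for a later merger to obscure, and no subset that regularly turns up without the others.

Relatives surfacing side by side doesn't alter this. It describes whom a whale prefers as a close neighbour while the whole unit is present, and it gives you no reason to divide the membership.

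Keep the unit as the criterion defines it, and go ahead with your relatedness comparison.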